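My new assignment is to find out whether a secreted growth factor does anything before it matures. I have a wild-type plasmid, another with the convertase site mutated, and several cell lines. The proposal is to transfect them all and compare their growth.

Growth will reflect whatever each host's proteases leave in the medium, so one mutant can mean different mixtures. GDF15 R193A resists cutting in SW480 yet gives mature-sized protein in Caco-2, conceivably through an untested motif at 209–212. How common this is remains unknown. I will scan my entire precursor for arginines separated by two residues, then blot reduced medium from vector, wild-type and mutant cultures of every line. After comparing mature/(mature + precursor) within each, I will credit the precursor only where mature protein is negligible.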